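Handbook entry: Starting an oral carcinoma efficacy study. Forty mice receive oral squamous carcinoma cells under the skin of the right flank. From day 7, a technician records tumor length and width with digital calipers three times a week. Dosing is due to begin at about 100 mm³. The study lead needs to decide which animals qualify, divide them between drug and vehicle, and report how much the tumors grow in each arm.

Enroll, allocate and follow these mice with calipers as usual.

A reading near 100 mm³ is a poor starting point when a tumor lies inside cheek muscle. There the calipers also span normal tissue, which can account for nearly the whole reading, so the study needs imaged baselines or fixed-day randomization without fold-change. Our cells are oral in origin, but they grow under flank skin, where the nodule stands clear of the body wall and its edges can be felt.

1. Write down the eligibility window, such as 80 to 150 mm³, before measuring. This keeps decisions about borderline animals consistent.
2. Clip the fur and feel for a distinct nodule, so that you know where to place the jaws.
3. Zero the calipers and measure the longest diameter and the width perpendicular to it. Close the jaws lightly, because squeezing lowers the reading.
4. Calculate volume as length × width²/2. A tumor measuring 8 by 5 mm gives 100 mm³. Take particular care with width, since it is squared.
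5. Rank eligible mice by volume and randomize within consecutive blocks. This gives the arms similar starting sizes while leaving each assignment to chance.
6. Keep the same schedule and technique throughout, and hide treatment and earlier values from the measurer. Expectations can influence readings at any site.
7. Record body weight and skin condition at each session, and apply the approved humane endpoints, because volume alone does not describe an animal's welfare.
8. Compare growth curves between arms, adding fold-change from baseline if it was planned. The ratio is reasonable here because the starting reading mostly represents tumor.

The formula remains an approximation of shape, so state it in the report. Nothing in this design calls for a CT scan before enrollment.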